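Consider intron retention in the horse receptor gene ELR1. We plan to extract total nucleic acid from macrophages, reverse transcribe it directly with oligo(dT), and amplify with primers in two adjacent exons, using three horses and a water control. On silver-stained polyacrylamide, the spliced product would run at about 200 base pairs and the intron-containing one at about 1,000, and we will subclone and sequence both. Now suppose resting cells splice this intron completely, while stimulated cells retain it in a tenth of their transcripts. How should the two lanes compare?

I'll follow the molecules from the moment a macrophage lyses. Its ELR1 messages enter the extract, and so do its two chromosomal copies of the gene, each with the intron in place. Nothing in this plan removes that DNA. Oligo(dT) selects what gets reverse transcribed, but the chromosomes simply sit through that incubation and pass into the PCR. Once denatured, they offer both primer sites about 1,000 bases apart and give exactly the product expected from a retained intron.

Is there enough DNA to matter? Suppose, roughly, that a receptor message is present at ten to a hundred copies per cell. Retention in a tenth gives one to ten copies, and incomplete reverse transcription reduces that further. Two genomic copies per cell are therefore comparable to the signal I want, and could exceed it. The short spliced product will amplify more efficiently, but that handicaps genomic and retained templates alike, and silver staining can reveal a minor band. Only very high expression would make the DNA negligible.

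Would the checks expose it? The water control contains no horse DNA and stays blank. All three horses carry the intron, and sequencing returns the same exon-intron-exon sequence from either source.

So I expect both lanes to show a strong band at 200 base pairs and a band at about 1,000, even though resting cells splice completely. The upper band may be somewhat stronger after stimulation, but the lanes could look much alike, and its intensity will not measure the 10% retention. I would treat the extract with DNase and run a control without reverse transcriptase for every sample, ideally also placing one primer across a neighbouring spliced junction. With those controls blank, the upper band should be essentially absent from resting cells and faintly present in stimulated cells.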